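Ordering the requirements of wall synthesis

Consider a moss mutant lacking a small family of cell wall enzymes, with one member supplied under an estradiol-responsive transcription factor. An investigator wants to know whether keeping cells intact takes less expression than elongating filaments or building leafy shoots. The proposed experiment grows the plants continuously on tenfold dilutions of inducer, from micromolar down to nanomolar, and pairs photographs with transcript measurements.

Estradiol-driven rescue in moss can pass through several developmental states below 1 nM, where merely doubling the dose can change the outcome. This happens with ROP GTPases, and it is a reasonable suspicion for a wall enzyme. The proposed dilutions could therefore miss every intermediate state.

Begin with 0, 0.02, 0.2, 0.4 and 0.9 nM. Add 1 µM, which certain lines require for maximal expression, and grow wild type with solvent and with that highest dose. Score integrity, elongation and shoots on every plate, and compare transcripts at 0.9 nM and 1 µM before concluding that rescue has levelled off or failed.

Place the low thresholds from the photographs. When visibly different plants give equally faint RT-qPCR signals, the best bet is that expression has risen by less than the assay can distinguish.

If the low doses differ, a sensible first try is to crowd more doses around each change. If the highest adds expression or rescue, sample between 1 nM and 1 µM. Report the three processes in order of the lowest dose that restores each.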